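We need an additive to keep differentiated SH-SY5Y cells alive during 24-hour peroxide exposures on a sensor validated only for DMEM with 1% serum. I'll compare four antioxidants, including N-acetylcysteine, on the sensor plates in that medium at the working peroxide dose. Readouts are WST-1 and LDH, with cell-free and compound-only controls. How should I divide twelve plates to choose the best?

Toxicity from the additives is the obvious concern, and your compound-only wells already cover it. A subtler one is that four different chemicals compete on one ground, where those far from their best conditions get marked down. DMEM can indeed conceal protection that emerges after a day in Neurobasal-A with antioxidant-free B27, and N-acetylcysteine, being effective in both, gives no sign of it.

That misleads only when the verdict is carried beyond the conditions tested. Your sensor fixes the medium, so an additive that excels elsewhere and fails in DMEM is no use to you. The ranking you get is the one you need.

Put all twelve plates in DMEM, as three plates from each of four independent differentiations. Include every compound on each plate, space concentrations closely, and choose the most consistent protection at a nontoxic dose.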